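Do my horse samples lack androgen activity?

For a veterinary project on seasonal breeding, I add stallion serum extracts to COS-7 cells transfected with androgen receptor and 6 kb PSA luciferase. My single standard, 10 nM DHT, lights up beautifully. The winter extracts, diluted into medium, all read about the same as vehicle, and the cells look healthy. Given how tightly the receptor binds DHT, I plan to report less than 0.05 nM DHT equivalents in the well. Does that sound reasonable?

That limit could be more than tenfold too low. Detection depends heavily on the promoter, and PSA in these cells can give almost nothing at 1 nM DHT before climbing sharply toward 10 nM. Your bright standard says little about low concentrations.

Retest the extracts with a reporter carrying two hormone response elements and a TATA box, which can respond well at 1 nM. On both reporters, run vehicle and standards at 0.03, 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM, prepared in extract of stripped serum. Compare backgrounds as well.

Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration, estimating the slope n from the standards. Quantify only within the rising region, correct for dilution, and report flat samples as below the lowest standard reliably distinguished from vehicle. Extracts that activate only the tandem reporter were probably below PSA's working range.

The evidence for this gap is inconsistent between labs, so check it with your paired standard curves.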